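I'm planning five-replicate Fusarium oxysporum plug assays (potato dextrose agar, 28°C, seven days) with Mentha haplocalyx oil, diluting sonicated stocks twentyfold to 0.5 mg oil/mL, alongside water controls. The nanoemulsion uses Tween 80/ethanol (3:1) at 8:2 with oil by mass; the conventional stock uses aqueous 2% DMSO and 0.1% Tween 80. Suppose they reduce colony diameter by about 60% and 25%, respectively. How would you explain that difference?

I'll start with what reaches the agar besides oil. At 8:2, each 0.5 mg of oil brings 2 mg of carrier, so the nanoemulsion plates contain about 0.15% Tween 80 and at most 0.05% ethanol. The conventional plates contain 0.1% DMSO and 0.005% Tween 80. Water controls match neither, so I wonder whether the carriers could be inhibiting growth themselves.

They would need to account for much of a 35-percentage-point gap. Ethanol and DMSO generally need concentrations around a percent or more to slow such fungi substantially, roughly ten to twenty times what is present. Tween 80 at 0.15% is usually well tolerated, and Fusarium can use its fatty acid as food. I would roughly expect a few percent change in diameter in either direction, far short of the gap.

The thirtyfold difference in Tween matters more for what it does to the oil. The conventional stock has only 1 mg of surfactant per 10 mg of oil, so its droplets can merge, cream and stick to vessels, and oil that surfaces in warm agar can evaporate. The nanoemulsion has 30 mg per 10 mg of oil, enough to keep it dispersed during dosing and to hold a reservoir that replenishes dissolved menthol and menthone over seven days. Micelles can also lower the free concentration, but that would work against the advantage seen. Tween might additionally ease entry into hyphae, which would still be oil-dependent inhibition.

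I would explain the difference as more effective delivery of the oil by the nanoemulsion formulation, through better dispersion and probably better retention, with little direct carrier toxicity. Oil-free carrier plates would document that, and I expect them to resemble the water controls. I would credit the formulation as a whole, since droplet size and surfactant level change together in this comparison.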